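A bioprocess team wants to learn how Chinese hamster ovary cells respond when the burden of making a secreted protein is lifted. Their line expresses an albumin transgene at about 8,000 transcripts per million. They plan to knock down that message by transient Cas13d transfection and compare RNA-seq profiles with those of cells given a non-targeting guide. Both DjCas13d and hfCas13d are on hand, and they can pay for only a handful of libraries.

Question 1. What is the usual way to pick the enzyme, and why does it fail here?

Answer. Most people take the variant with the best knockdown and intact RNA, but neither measure reveals bystander cleavage. Target binding triggers that activity, and this transgene offers an enormous amount of target. DjCas13d could drive hundreds of genes up and down with no visible rRNA damage, imitating relief from secretory burden. A non-targeting guide does not trigger the enzyme, so the comparison retains the artifact however many replicates are run.

Question 2. What should the team do before sequencing?

Answer. They should begin with abundance. The transgene lies far inside the top 5% of transcripts, which counts as risky, although no safe boundary is known. They should therefore take hfCas13d, which tends to deplete about as well while altering far fewer genes. Poor depletion calls for different guides. A smaller dose of DjCas13d is not a dependable fix, since even weak knockdown can come with distortion.

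Next, they should co-express an untargeted fluorescent reporter and calculate, for each enzyme at 24 to 48 hours, the signal with the albumin guide divided by the signal with the control guide. A ratio reproducibly under one suggests collateral activity, and extra bands below 28S rRNA add to the concern. Passing these checks does not demonstrate specificity. The libraries should go to hfCas13d with each of the two guides.

Question 3. How should they judge the results?

Answer. They should look for reduced reporter or Cas13d transcripts in targeted cells. If both enzymes were profiled at similar knockdown, changes exclusive to DjCas13d are suspect. Key findings need confirmation without Cas13, for example by siRNA, because such an abundant target can provoke cleavage even by hfCas13d. The ranking comes from limited human and mouse cell work, and not all labs agree, so the reporter test in hamster cells is essential.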